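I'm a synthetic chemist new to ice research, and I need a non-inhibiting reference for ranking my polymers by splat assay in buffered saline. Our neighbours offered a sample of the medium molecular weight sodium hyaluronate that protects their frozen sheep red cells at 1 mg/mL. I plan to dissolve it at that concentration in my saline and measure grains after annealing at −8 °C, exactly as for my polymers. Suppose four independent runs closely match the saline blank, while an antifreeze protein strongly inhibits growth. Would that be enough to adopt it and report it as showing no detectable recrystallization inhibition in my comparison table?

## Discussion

My first question is whether protecting frozen red cells implies that this hyaluronate must inhibit recrystallization. It does not. Polymers can protect cells through effects on membranes, viscosity or the freeze-concentrated solution, so the neighbours' result is compatible with a negative splat assay.

Could the assay be missing activity? Saline maintains liquid between the grains at −8 °C, which permits recrystallization and avoids the false positives common in pure water. The antifreeze protein shows that the setup can detect inhibition. It is a strong control and says less about very weak effects, but four independent runs closely matching the blank support the modest wording proposed.

Hyaluronate is a polyelectrolyte, so salt changes its conformation, and it might behave differently in another buffer, at a higher concentration or at another chain length. That would matter for a claim that hyaluronate is never active. Here the reference is being measured in the same saline and under the same annealing conditions as the polymers it will be compared with. Viscosity or an impurity could in principle slow grain growth, but agreement with the blank shows that neither does so appreciably in this sample.

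I am confident that those results would be enough. I would adopt it as the negative reference and report no detectable recrystallization inhibition at 1 mg/mL under the stated assay conditions, listing its molecular weight as for any other polymer in the table.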